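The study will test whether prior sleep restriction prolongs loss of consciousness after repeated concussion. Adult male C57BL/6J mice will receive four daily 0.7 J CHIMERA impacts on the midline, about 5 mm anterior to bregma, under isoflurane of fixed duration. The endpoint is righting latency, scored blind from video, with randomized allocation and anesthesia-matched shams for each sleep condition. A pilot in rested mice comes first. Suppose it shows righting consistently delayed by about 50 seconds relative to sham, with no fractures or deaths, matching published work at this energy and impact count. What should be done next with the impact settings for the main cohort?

The settings need to produce a measurable delay in righting while leaving room for sleep restriction to lengthen it. A consistent excess of about 50 seconds is far above the second or so of uncertainty in video scoring. It is also modest beside the several minutes that more severe injuries can produce, so neither a floor nor a ceiling is close. A further prolongation by half would add about 25 seconds, and detecting that is a matter of group size. Raising the energy would use up some of the margin against fracture without any assurance of a cleaner comparison.

The impact position deserves a closer look. Five millimetres anterior to bregma lies around the olfactory bulbs, well forward of the vertex, which would matter in a study of focal cortical damage. CHIMERA, however, acts largely by accelerating a freely moving head, and loss of righting reflects disturbance of arousal systems remote from the contact point. A forward strike can deliver that motion. The pilot shows that this one produces the expected delay and that the bone tolerates four blows. Moving it would alter the head's rotation and forfeit that evidence.

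Sleep loss can itself slow emergence from isoflurane, plausibly by tens of seconds, which is comparable to the effect sought. Exposure is fixed, though, and each sleep condition has its own shams. Comparing the injury-minus-sham difference between conditions therefore removes a simple anesthetic shift, and no adjustment of the impactor would do that better.

Restricted mice might also tolerate injury less well than the rested pilot animals. Yet sleep restriction should scarcely change skull strength over a short period, and a delay of under a minute with no deaths suggests considerable reserve.

The main cohort should proceed with the piloted settings unchanged: four daily 0.7 J impacts at the same midline position, under the same anesthesia. Confidence that these settings suit the question is high, and no further titration is warranted.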